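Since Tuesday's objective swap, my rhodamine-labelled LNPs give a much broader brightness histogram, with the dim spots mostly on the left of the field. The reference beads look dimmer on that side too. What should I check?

Your illumination is most likely off-centre or uneven with the new objective. Since the beads dim on the same side, the optics are at fault and there is no reason to remake the LNPs.

First check that the objective is fully seated, the turret is clicked home, and no slider or prism is partly in the light path. Clean the lens, apply fresh immersion oil if it takes oil, and confirm the correction collar setting. Make sure the software has the right objective selected and isn't applying the old flat-field correction.

Then take a short z-stack of the beads. If those on the left stay dim at their best focus, suspect illumination or clipping. Image a thin, uniform layer of rhodamine solution to see the profile, then centre the field diaphragm and beam. If you use TIRF, refocus the laser on the back focal plane and reset the angle, since both can change between objectives.

If the left side instead sharpens and recovers its brightness at a different height, you have tilt. Reseat the sample and level the stage insert, checking that the new objective isn't pushing against it. If the beads look smeared or comet-shaped at every height, look for an oil bubble, then suspect the lens. Refitting the old objective is a useful tiebreaker, because a gradient that persists means something else was knocked during the swap.

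Once it is aligned, move one bead to the left, centre and right and compare its background-subtracted integrated intensity. Agreement within about 10 to 15% is a reasonable target. Correct the remainder by subtracting the camera offset and dividing by a fresh, normalised flat-field image for each channel, or crop to the even region.

Your data since Tuesday can probably be rescued if the spots are in focus, so record a flat-field image before you adjust anything. Correction cannot recover particles that fell below the detection threshold, so exclude the dimmest region from those histograms.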